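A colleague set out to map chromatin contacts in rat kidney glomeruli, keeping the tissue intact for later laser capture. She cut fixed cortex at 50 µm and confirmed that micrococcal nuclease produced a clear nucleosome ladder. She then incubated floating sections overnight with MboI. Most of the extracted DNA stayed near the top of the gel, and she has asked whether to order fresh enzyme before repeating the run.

Most people would first replace the enzyme or add more, but the stronger suspect is section thickness. Micrococcal nuclease can digest sections that MboI barely cuts, so her ladder supports the fixation without validating the thickness. MboI is larger and may enter crosslinked tissue less readily, although that explanation is untested.

She should aim for 8–10 µm, about one nuclear diameter. Such sections need not fall apart. Liver fixed in 1% paraformaldehyde for 4 h at 17°C holds together at this thickness even through an hour in 1.2% SDS at 65°C, so those are sensible starting conditions.

Because the cutoff comes from mouse liver, she needs to check it in kidney. She should cut at 10, 20 and 50 µm, apply the SDS treatment, quench with 1% Triton X-100 for 15 min at 37°C, and digest overnight with MboI. After reversing the crosslinks, she should run each sample beside undigested DNA. A suitable thickness gives a clearly shorter smear that returns to a sharp, high band after ligation.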